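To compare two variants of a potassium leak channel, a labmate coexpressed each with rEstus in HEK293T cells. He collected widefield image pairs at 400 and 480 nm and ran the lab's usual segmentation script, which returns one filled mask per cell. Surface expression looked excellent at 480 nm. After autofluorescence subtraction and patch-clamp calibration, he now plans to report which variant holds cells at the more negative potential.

The filled masks need replacing before he ranks the variants. Excellent surface labeling at 480 nm says little about sensor inside the cell, which can be almost invisible there yet bright at 400 nm. That pool ignores plasma membrane voltage and lowers F480/F400, mimicking depolarization. If one variant causes more sensor to remain inside, it could appear to be the weaker channel. Subtracting autofluorescence leaves this sensor signal in place, and calibration accounts only for its average.

He should trace each cell's thin rim at 480 nm, view that selection at 400 nm, and cut out any segment touching an internal spot. He should then average the remaining pixels in each channel, subtract the respective backgrounds, and divide F480 by F400. The calibration must be rebuilt from rims selected the same way, under the same optics and bath pH.

The evidence for this precaution is qualitative, but he can examine it in his own images. A ratio that falls as the selection expands inward tells him to keep it narrow.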